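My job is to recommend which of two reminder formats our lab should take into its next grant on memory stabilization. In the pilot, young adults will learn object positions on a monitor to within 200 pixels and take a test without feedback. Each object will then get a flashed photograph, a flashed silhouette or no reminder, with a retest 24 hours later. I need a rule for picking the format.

Most people would start by ranking the formats on how little error grows overnight. That could make me discard the better stabilizer. Roughly three quarters of delayed answers fall nearer the participant's earlier answer than the true position, so that earlier answer is what I need to track. Error differences lose direction. An object that starts 60 pixels out and slides 25 sideways finishes 65 out, and I would see only a fifth of its movement.

I'll remove wild baseline guesses and make sure the three object sets are matched on baseline error. Then I'll take the straight-line distance between each object's pre-reminder and next-day placements, and average it by person and condition. A format's benefit is the no-reminder average minus its own average.

I'll tabulate distance from the true positions too, since holding an answer still doesn't make it correct, and the grant must keep those claims apart. My rule, fixed before anyone compares conditions, will be to recommend the format that most reduces movement from people's own answers.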